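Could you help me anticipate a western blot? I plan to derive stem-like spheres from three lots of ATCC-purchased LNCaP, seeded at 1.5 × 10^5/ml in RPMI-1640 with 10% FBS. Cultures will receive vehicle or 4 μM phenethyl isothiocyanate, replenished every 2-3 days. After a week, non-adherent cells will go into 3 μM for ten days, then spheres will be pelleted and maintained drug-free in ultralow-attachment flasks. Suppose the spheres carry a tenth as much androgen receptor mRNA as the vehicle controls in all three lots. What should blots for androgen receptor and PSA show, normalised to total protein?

Expect a much weaker androgen receptor band at about 110 kDa in the spheres, and a faint or undetectable PSA band at about 30-34 kDa, in all three lots. Vehicle controls should show both clearly.

With a tenth as much message, the cells should make far less receptor. The protein turns over in hours, so any made before treatment will be long gone after more than two weeks. Roughly a tenth of the control signal is a reasonable first estimate, although translation and protein stability can shift the ratio. PSA is encoded by KLK3, a direct target that depends heavily on the receptor in LNCaP. It is also secreted, so little old protein will remain in the cells once transcription falls.

Long selection for floating cells might make you wonder whether a rare contaminating cell type has taken over. That would require a contaminant in all three authenticated lots, or its repeated introduction during handling, and nothing here points to either. LNCaP cells attach loosely to begin with and can lower receptor expression under stress, so the result needs no second cell type to explain it.

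Total protein is a suitable reference, since housekeeping proteins can change between adherent and sphere growth. Keep the control bands within the linear range for quantification, and expect to need a longer exposure to see what remains in the sphere lanes.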